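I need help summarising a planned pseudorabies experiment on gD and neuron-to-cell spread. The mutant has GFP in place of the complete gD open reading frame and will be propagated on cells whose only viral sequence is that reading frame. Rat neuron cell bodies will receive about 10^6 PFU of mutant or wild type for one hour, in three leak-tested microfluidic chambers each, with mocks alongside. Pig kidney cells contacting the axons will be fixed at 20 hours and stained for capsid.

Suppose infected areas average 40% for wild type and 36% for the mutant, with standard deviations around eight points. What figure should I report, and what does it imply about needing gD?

Your mutant is grown on complementing cells, so the inoculum carries gD protein and can enter neurons, while its progeny have none. Could the stock regain the gene and spread as wild type? That would ordinarily require homologous recombination, and with the whole reading frame deleted and no viral flanks in the cells, there is no shared sequence to support it. Incoming gD is left in the membrane at entry and cannot meaningfully supply the progeny. With leak-tested chambers, the kidney-cell signal can be read as spread without gD.

Report that the mutant reached about 90% of the wild-type infected area: 36% versus 40%, with standard deviations of about eight points and three chambers each. The difference is four points lower, with a rough 95% confidence interval from 22 points lower to 14 higher, so there is no detectable reduction, although a moderate one isn't excluded.

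With clean mocks, this means gD is not required for pseudorabies spread from neurons to contacting cells in this system, even though free virions need it for entry.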